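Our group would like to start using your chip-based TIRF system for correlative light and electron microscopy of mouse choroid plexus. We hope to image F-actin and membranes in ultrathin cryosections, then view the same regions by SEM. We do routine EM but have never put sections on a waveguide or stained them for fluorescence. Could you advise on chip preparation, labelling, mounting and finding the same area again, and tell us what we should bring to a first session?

I would use Tokuyasu sections, imaging fluorescence first and then drying and coating the same chip for SEM. Fix in 4% formaldehyde with 0.1 to 0.2% glutaraldehyde, embed in 10 to 12% gelatin, infiltrate overnight with 2.3 M sucrose and freeze. Avoid methanol, which destroys phalloidin binding, and detergents, which extract membranes.

Clean the chips in 1% Hellmanex, rinse with water and isopropanol, plasma treat and coat with poly-L-lysine. Cut sections at about 100 nm, pick up in 1:1 2.3 M sucrose and 2% methylcellulose, and place them on the waveguides without touching the input facet. Put adjacent sections on separate chips for actin and membranes, because phalloidin and CellMask together can leave dense bright spots on the waveguide that pass for actin. If you need both in one section for fine colocalization, check it against a phalloidin-only chip and exclude the spots.

Wash three times for 10 minutes in cold PBS, since leftover methylcellulose causes patchy staining. Remove the gelatin in PBS at 37 °C for 20 minutes, then quench with 50 mM glycine. Start with phalloidin at 1:100 for 30 minutes on one chip and CellMask Deep Red at 1:1000 for 10 minutes on the other, adding a nuclear stain to both for landmarks. Never let the sections dry. Mount in PBS under a #1.5 coverslip, using removable silicone sealant and keeping the facet clear. Membrane dyes also bind the chip, so before recording membranes, illuminate through the waveguide until the off-tissue background levels off.

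To find regions again, record an overview showing the section outline, waveguide edges and chip markings. Nuclei and capillaries usually suffice for registration in ec-CLEM or BigWarp, with fiducial beads if you need finer alignment.

Afterwards, float off the coverslip, postfix in glutaraldehyde, rinse in water and dry in a thin methylcellulose and uranyl acetate film. Coat with a few nanometres of platinum/carbon, ground the top surface to prevent charging, and start at about 2 kV.

Bring frozen blocks, your dyes, pickup solution, loops and a humid box, plus sections already stained on coverslips to prove the labelling works. Confirm laser lines and cryomicrotome access beforehand, and take one spare chip through to SEM before committing valuable tissue.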